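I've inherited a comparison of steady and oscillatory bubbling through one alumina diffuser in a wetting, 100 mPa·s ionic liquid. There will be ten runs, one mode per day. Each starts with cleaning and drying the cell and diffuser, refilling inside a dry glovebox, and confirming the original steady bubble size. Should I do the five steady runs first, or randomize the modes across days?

Absorbed moisture could thin the liquid, but fresh fills in the glovebox answer that. Randomizing does put some controls after treatments on the same component, which is risky whenever the component keeps a trace of its use. Oscillation in such liquids leaves later steady bubbles about 25–45% smaller, for half an hour or possibly until drying, probably because liquid lodges in the pores. Within a single fill, that would mask part of the effect and force me to take baselines first.

For that to hurt me, though, the altered state must survive into the next run. Mine each begin with a cleaned, dried diffuser and a confirmed baseline, which is what makes them independent.

Grouping the steady runs would gain nothing and would confound mode with date. I'll randomize the ten days and follow the routine as it stands.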